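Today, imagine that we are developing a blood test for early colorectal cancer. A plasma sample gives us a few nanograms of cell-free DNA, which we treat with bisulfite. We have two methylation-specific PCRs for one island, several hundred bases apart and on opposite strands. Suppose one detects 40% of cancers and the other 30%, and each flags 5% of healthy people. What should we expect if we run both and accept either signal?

Many of you will say 40%, because methylation usually covers the whole island. But think about what reaches the tube. There are only a handful of tumor fragments. Our two regions lie on separate pieces, and conversion has made the strands separate templates. One assay can receive a tumor molecule while the other receives none, so they often find different patients.

Begin, then, as if they were independent. Add the rates and subtract their product, which gives 58%. Now discount a little, because a tumor that sheds generously helps both assays. Take the better rate and add 0.7 of the distance to independence. That is 40 plus 0.7 times 18, or about 53%.

Do the same for healthy people, and false positives climb from 5% to about 8%. You must decide whether the extra cancers justify that.

The factor of 0.7 is a rough guide from limited urine work, and individual pairs vary widely. Run both assays on real plasma, then divide the observed gain by the gain predicted under independence to get your own factor.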